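When does a small signal mean that something is missing? Neurons carrying a newer, faster calcium indicator can give much lower peaks than its predecessor's norms demand. Brief flashes fall between frames, and probably accumulate less, so healthy animals appear impaired.

Likewise, a drug may seem not to reduce marble burying in mice if it is tested on mothers with their pups. The assay assumes ordinary adults, who bury plenty, whereas these animals bury almost nothing even untreated. Both false conclusions come from applying one group's expectations to another.

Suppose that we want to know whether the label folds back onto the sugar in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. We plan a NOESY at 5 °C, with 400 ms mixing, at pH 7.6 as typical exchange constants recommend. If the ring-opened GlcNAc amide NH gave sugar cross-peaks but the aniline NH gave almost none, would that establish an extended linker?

Reading absence as distance assumes that conditions chosen for typical molecules suit this one. The exchange constants correspond to the old indicator's norms and the ordinary mice. The aniline NH, like the mothers, may have little signal to give, so a folded linker could look extended. Revising the expected amplitude, as one does for the indicator, would recover no distances. As with the mice, the test conditions must change.

For this conjugate, the reported optimum for both protons is pH 9.4, beyond the amide's predicted limit. Extra base probably suppresses the aniline's exchange by protonation. Screen from pH 6 to 10, tightening the spacing above 8.5, and repeat the NOESY where the weaker NH is best. Apply the resulting contacts to neutral solution only if proton and carbon shifts barely differ from those at pH 6.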